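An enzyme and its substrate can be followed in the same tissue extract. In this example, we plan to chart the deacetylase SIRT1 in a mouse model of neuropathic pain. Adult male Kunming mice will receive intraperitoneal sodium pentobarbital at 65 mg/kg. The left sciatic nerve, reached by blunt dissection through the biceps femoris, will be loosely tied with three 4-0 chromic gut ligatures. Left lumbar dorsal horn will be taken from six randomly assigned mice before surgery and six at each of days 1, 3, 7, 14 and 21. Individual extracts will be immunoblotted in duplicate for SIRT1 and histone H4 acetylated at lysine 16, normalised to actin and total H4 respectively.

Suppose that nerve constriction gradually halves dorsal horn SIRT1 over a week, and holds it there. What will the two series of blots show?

Our first blot responds to the amount of SIRT1, while the second reports the share of H4 acetylated at lysine 16. SIRT1 removes that mark, so losing enzyme should raise it, and dividing by total H4 accounts for histone recovery.

Could something hide the rise? Other deacetylases also act on this site, so we shouldn't expect an exact doubling. They would have to dominate turnover or compensate almost completely to erase the change, and a dampened rise is more likely.

What if constriction did nothing? We would expect flat series unless anaesthesia or dissection changed SIRT1. Pentobarbital wears off within hours and wound effects should fade with healing, so these might disturb days 1 and 3, but are unlikely to produce a halving that builds for a week and lasts to day 21. Sham mice would formally establish the cause, but their absence doesn't alter our prediction.

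We should see roughly opposite time courses. SIRT1 relative to actin will be near baseline or slightly lower on day 1, lower on day 3, and about half on days 7, 14 and 21. Acetyl-K16 relative to total H4 should rise over that first week and remain elevated, probably by less than twofold.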